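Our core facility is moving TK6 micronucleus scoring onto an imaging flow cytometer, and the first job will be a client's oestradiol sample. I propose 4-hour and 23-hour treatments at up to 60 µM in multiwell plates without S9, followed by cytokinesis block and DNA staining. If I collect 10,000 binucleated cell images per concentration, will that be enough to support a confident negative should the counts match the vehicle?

Collecting more images will not make that negative safe, because the limitation lies in the cultures. TK6 cells come out negative after either of those oestradiol treatments. Given 48 hours of exposure, they form extra micronuclei at concentrations of 40 µM or more.

Prepare a third plate with vehicle wells and a similar dilution series spanning 40–60 µM. Leave the compound on for 48 hours, then replace it with fresh medium containing cytochalasin B at 4.5 µg/ml. Fix and stain 23 hours later. Apply the same gates to all plates, and compare treated wells with the vehicle wells of their own plate.

Reserve duplicate wells without cytochalasin B for starting and final cell counts. Accept concentrations whose population doublings exceed about half the vehicle value. The extra day adds little toxicity.

Leave the facility's default timings in place for other samples unless there is a concrete hint of a late response, since how widely this behaviour extends remains unknown. For this client, hold the report until the third plate is analysed.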